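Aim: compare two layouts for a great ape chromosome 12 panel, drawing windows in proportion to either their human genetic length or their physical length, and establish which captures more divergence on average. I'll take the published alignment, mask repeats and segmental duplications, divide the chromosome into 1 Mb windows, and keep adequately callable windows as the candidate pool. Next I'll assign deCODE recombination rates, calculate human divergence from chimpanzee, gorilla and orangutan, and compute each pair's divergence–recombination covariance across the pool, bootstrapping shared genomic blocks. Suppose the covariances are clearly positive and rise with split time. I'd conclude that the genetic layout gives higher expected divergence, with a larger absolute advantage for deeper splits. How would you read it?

We can write down what each layout delivers. Give every window a divergence d and a recombination rate r. Because all windows span 1 Mb, drawing by physical length gives the ordinary mean of d. Drawing by genetic length gives the mean of r times d, divided by the mean of r. Subtracting, we find that the genetic layout's advantage is exactly the covariance divided by the mean recombination rate.

Does that denominator stay the same across species? It does, because we use one human map and one candidate pool. Recombination landscapes differ among apes, but the layout is defined by human genetic length, so deCODE supplies the appropriate weights. A larger covariance therefore means a larger absolute advantage.

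We might worry that covariance grows simply because deeper splits have more divergence to vary. That would undermine a claim of tighter coupling or greater proportional benefit, but the claim here is absolute, so scaling is a legitimate part of it. Likewise, GC content, biased gene conversion, proximity to telomeres and linked selection in ancestral populations could all produce the association. The sampling advantage holds whichever is responsible.

Masking and callability filters could make the pool unrepresentative of the whole chromosome, but both layouts draw from that same pool, and each window keeps the same divergence per callable site under either. Neighboring windows are correlated, and all three comparisons share the human branch. Resampling shared blocks carries both kinds of dependence into the uncertainty.

I would read it as you do and go ahead as planned. Within this pool, the genetic layout gives higher expected divergence, with a larger absolute advantage for deeper splits. Given the supposed covariances, I see very little risk in that conclusion, since it follows directly from the sampling weights.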